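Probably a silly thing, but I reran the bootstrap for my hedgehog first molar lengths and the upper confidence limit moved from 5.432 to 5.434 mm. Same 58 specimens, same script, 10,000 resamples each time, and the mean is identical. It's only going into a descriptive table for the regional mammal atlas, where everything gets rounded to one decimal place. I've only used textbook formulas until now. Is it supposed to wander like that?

Yes, it's supposed to, and nothing is wrong. The bootstrap draws a fresh random set of resamples on each run, so the confidence limits shift slightly. This is called Monte Carlo error, and 0.002 mm is unremarkable with 10,000 resamples. Your mean stays identical because it comes straight from the same 58 measurements, just as a textbook interval would.

Both limits round to 5.4 mm, so use either run. There's no need for more resamples. To get the same digits every time, set the random seed at the top of the script, for example with set.seed(1) in R.

In the table caption, give the sample size, the confidence level and the type of bootstrap interval, noting the 10,000 resamples, and it's ready for the atlas.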